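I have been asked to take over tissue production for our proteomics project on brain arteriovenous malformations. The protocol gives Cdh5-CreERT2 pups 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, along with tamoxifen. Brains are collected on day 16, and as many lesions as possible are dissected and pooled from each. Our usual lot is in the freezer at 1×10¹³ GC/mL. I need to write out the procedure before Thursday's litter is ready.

The main step is to match the dose to the lesion count and endpoint, and here that means keeping 1×10⁹ GC. Dividing by roughly 1.6×10⁷ GC per lesion, I expect around 60 per brain.

That burden becomes a problem when someone needs a few separate malformations in mice that must grow up. For that job I would start near 3×10⁷ GC and expect about two. But our brains come out eleven days after injection, and we pool everything we can find. Abundant early lesions are exactly what we need, and a lower dose would only cost more pups for the same amount of protein. I will follow the protocol as written.

1. I will dilute the stock 1:100 in PBS with 0.001% Pluronic F-68. This gives 1×10¹¹ GC/mL, so 10 µL contains the intended dose.

2. On day 5, I will anaesthetise each pup, inject 10 µL retro-orbitally, and give 100 µg tamoxifen in corn oil subcutaneously during that session.

3. I will give Cre-positive controls empty vector and tamoxifen, so that the comparison tissue has been through the same handling.

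4. I will check weight and behaviour daily and apply our humane endpoints, since heavily affected pups can become ill. I will include a few spares.

5. On day 16, I will search each whole brain before dissecting, because the lesions can be anywhere and may be only 300–500 µm wide. I will also look for bleeding in the spinal cord and spleen.

6. I will reserve a few animals for latex infusion and clearing, to confirm that the lesions have feeding arteries and draining veins.

My expected yield is based on slender evidence, so I will use the first litter's counts to decide how many more litters to book. When we interpret the proteins, I should remember that viral KRAS overexpression may not mirror all of the human disease.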